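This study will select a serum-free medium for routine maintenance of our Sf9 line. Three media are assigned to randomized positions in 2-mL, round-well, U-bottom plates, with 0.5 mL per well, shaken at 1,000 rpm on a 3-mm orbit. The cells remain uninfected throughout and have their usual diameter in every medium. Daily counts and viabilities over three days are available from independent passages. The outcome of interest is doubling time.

Settling would confound this analysis if the plates held Hi5 or swollen, infected Sf9, which need about 1,200 rpm in this format, even during virus amplification. These wells contain only healthy Sf9 of ordinary size, for which 1,000 rpm is a reasonable speed. The counts will therefore be analyzed as usual. We will regress the natural logarithm of viable density on time during exponential growth and calculate doubling time as ln(2) divided by the slope. Media will be compared with passage as a blocking factor, with viability reported alongside.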